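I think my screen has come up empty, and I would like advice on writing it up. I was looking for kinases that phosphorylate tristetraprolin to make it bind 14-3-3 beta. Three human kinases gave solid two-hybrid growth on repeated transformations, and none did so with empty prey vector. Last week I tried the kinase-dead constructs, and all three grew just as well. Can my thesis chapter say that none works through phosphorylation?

No, your plates show only that activity is unnecessary in yeast. Phosphorylation remains undetermined. A kinase bound to both 14-3-3 and tristetraprolin could trigger growth as a bridge, leaving any extra effect of catalysis invisible. That explanation rests on few observations, so test it with your own proteins.

Co-immunoprecipitation of each kinase form with 14-3-3 will indicate whether a bridge is plausible, but put most of your effort into mammalian transfections. Give cells tristetraprolin plus active kinase, dead kinase or empty plasmid, and blot to confirm similar expression. Immunoprecipitate tristetraprolin and normalize its phosphoprotein staining to its total protein. Pass matching lysates over immobilized recombinant 14-3-3 and normalize captured tristetraprolin to input.

If an active kinase beats both controls in both assays by more than the spread among replicates, you have a candidate. Follow it with a dose series of active and dead kinase in a functional assay. Otherwise, write "not detected". Tristetraprolin is heavily phosphorylated already, and a general stain could easily miss one more site.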